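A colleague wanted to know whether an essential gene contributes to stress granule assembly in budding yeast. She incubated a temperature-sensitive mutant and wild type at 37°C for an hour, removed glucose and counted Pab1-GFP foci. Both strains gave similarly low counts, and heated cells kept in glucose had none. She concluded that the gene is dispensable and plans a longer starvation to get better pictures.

Her conclusion is premature. The hour of heat may have suppressed assembly in both strains, masking any difference, and her fed control cannot detect that. Longer starvation risks catching granules as they dissolve.

She should heat less, resuspending cells in prewarmed 37°C medium for about 10 minutes before a 10-minute warm starvation. That timing is only lightly tested, so she must verify that shifted wild type responds about as well as wild type left at 25°C. If the mutant still matches it, she should try an hour at 33°C and confirm inactivation before calling the gene dispensable.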